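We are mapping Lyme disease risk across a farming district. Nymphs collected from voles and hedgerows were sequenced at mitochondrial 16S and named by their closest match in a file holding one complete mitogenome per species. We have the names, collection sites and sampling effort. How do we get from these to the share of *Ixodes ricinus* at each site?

With one reference per species, every *I. ricinus* count rests on one depositor's label. Identity equals matching sites divided by compared sites. The label never enters that formula, so a wrong name can score 100% and pass straight into your map. Indeed, the 16S region of mitogenome JN248424.2, labelled *I. ricinus*, matches *I. acuminatus*.

It follows that labels need outside support. Add independently identified 16S sequences for every plausible local tick, trim to your amplicon and build a bootstrapped tree. Withhold references falling outside their species, reassign the nymphs, and then divide each site's *I. ricinus* count by its total, reporting unresolved ticks separately.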